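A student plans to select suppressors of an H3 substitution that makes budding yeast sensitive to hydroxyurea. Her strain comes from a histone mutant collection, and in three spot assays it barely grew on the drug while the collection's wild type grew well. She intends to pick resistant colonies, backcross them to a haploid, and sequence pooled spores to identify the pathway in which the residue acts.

**1. What could she get wrong by starting the selection today?**

She could assign the residue to a pathway after suppressing an unrelated defect. Her three assays all tested one stock, which may carry secondary mutations. It may also have become diploid without losing the ability to mate. That would mask recessive suppressors and make her backcrosses triploid, killing many spores.

**2. What should come first?**

She should compare its DNA content with haploid and diploid standards by flow cytometry. Whatever the result, she should integrate the allele at one H3-H4 locus of a fresh haploid, verify it by flanking PCR and sequencing, and cross in the deletion of the other locus. She needs several independent isolates and an identically made wild type, all checked for ploidy and frozen promptly.

**3. When can selection begin?**

It can begin once plates with and without hydroxyurea show that sensitivity recurs in those isolates and segregates with the allele. Many phenotypes may hold, but even a strong one can disappear or worsen. She should select in a rebuilt isolate.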